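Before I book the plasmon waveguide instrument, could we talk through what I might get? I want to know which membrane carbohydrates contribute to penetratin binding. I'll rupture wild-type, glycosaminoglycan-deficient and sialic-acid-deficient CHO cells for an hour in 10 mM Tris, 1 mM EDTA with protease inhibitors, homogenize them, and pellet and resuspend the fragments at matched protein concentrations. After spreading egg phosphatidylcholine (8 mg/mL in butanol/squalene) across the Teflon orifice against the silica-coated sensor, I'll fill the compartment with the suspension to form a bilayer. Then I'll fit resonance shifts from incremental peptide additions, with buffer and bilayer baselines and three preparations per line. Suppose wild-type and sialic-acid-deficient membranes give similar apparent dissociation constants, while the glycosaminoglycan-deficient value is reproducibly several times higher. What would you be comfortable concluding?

My first question would be whether the fragments enter the bilayer with their outer faces accessible. If they failed to incorporate, or all faced away from the peptide, the three lines should look much alike. A reproducible, severalfold shift specific to glycosaminoglycan loss argues strongly against that. Mixed orientation is likely, but would mainly reduce the signal amplitude.

Cationic penetratin will also bind lipids, including those from internal membranes in your crude pellet. That background should be broadly shared across lines and would tend to blur their differences. To create your result, it would have to differ consistently in the one mutant, which is less likely than loss of a strongly anionic binding partner. Comparable deposition shifts would help confirm similar loading.

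I would be comfortable concluding that glycosaminoglycans contribute substantially to penetratin's apparent affinity for these membranes, while reducing sialic acid has no detectable effect when glycosaminoglycans are present. A smaller sialic acid contribution could be masked, and the remaining binding may involve lipids or other components. Report the constants as apparent values for the whole preparation, without extending them to cellular uptake. Go ahead and book the instrument; heparinase and chondroitinase treatment of wild-type membranes would be a useful follow-up to identify the chains involved.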